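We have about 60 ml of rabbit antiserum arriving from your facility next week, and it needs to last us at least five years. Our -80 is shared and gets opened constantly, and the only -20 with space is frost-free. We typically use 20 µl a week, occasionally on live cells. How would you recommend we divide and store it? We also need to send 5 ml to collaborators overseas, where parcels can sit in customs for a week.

I'd keep the stock boxed at the back of the -80, where door openings matter little. Avoid the frost-free -20, which warms repeatedly. Five years needs only about 5 ml, so divide it aseptically as follows:

- Freeze 60 aliquots of 100 µl, without azide. Keep one at 4°C for up to a month, but thaw a fresh one for live cells, heating at 56°C for 30 minutes to inactivate complement.
- Freeze the 49 ml reserve in roughly 5 ml portions, ideally with half in another -80.
- Ship 5 ml as liquid with 0.05% sodium azide, which tolerates a week at ambient temperature. Tell your collaborators to dialyse before live-cell work, and confirm their import permit requirements first.

Use O-ring screw-cap tubes to prevent drying.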